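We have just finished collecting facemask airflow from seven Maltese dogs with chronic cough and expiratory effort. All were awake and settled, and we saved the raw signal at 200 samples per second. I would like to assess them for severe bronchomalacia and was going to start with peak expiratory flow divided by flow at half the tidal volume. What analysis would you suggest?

That conventional ratio can look healthy in severe disease, because both flows fall within the fast opening burst. The abnormality comes afterward, when very little air leaves over a long interval.

Graph flow and volume against time for five to ten regular breaths. Mark where descending flow passes 25% of its peak, measure from there to the next sustained inspiration, and divide by the whole expiration's duration. Treat a median exceeding 0.14 as suggestive unless leakage or pausing explains it. Evidence for this cutoff is limited, so check both positives and negatives with blinded bronchoscopy.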